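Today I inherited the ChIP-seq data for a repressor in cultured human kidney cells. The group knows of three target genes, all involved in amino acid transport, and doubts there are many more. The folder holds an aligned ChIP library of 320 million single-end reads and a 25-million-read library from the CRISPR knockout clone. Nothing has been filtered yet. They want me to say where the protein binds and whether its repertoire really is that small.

The depth ratio is nearly thirteen, and that matters most here. MACS2 would scale the ChIP down, but that is not the same as giving it fewer reads. For such a selective factor I might lose half the sites, and the group would happily believe the short list. Support for this comes from just one factor and an old release, so I need to see whether it happens here.

First I'll estimate fragment length, L, by strand cross-correlation. I'll judge quality mainly by relative strand correlation, since so few sites should give a normalized coefficient under 1.05 and less than 1% of reads in peaks anyway.

Then I need five pseudo-replicates, meaning random subsets at up to about 1.5 times the knockout's depth. A fraction of 0.09 gives roughly 29 million reads. I'll use `samtools view -b -s 11.09`, then seeds 12 to 15, all before duplicate removal as a precaution.

Each subset gets called against the knockout at q = 0.05, and so does the intact library. If the intact library comes up shorter, it won't define my confident set.

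That leaves the question of whether the threshold is concealing a larger repertoire. I'll redo the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, expecting hundreds of mostly spurious candidates or more. I'll put all ten pairings through irreproducible discovery rate analysis and keep whatever consistently clears 0.01. If those peaks match the default subset calls, I can argue that strictness isn't the reason there are so few. If not, I'll try other depths and look for a stable list.

A weak site could still slip through, so I'll examine both tracks around the known targets and other transporter genes, recording any additions separately. Because my subsets inherit the same library artifacts, I'll also request a fresh biological replicate or ChIP-qPCR against the knockout clone.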